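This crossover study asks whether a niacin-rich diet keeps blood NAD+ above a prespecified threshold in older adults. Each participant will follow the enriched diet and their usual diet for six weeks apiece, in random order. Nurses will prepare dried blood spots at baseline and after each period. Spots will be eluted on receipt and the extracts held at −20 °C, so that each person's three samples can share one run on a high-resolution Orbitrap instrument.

Sample handling will be fixed first, because a shared run does not equalise storage. NAD+ decreases on cards, yet can increase about 1.5- to 2.7-fold in frozen aqueous extracts. This could distort within-person differences and lift deficient participants over the threshold.

We will use refrigerated guanidinium-coated cards and elute promptly in water containing labelled internal standard. Each eluate will receive two volumes of acetonitrile before it is frozen.

Published support is narrow and the time course is unknown, so we will validate cards and extracts separately over our actual holding times. Several donors will contribute, including some with low NAD+. Stability, defined as 100 × stored concentration / initial concentration, must lie within 85–115%, and an excess counts as failure. We will also verify the complete procedure against paired, immediately extracted blood near the threshold.

Any extract frozen in water without matching validation will be treated as missing, with no correction applied, unless a spare spot with validated storage can replace it. The diet effect will then be estimated with adjustment for participant and period.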